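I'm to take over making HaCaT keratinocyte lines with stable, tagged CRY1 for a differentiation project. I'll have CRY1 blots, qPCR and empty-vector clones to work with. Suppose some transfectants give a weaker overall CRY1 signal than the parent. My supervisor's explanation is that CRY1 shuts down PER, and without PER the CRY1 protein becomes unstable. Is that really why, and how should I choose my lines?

I can only call that a possibility. A tagged CRY1 line can have reduced PER1 and PER2, repressed targets and less total CRY1 despite abundant mRNA, but PER loss hasn't been shown to cause the shortfall. A clone could also have started out low in both CRY1 and clock output.

Fortunately, I can choose lines without settling the mechanism. If keratinocytes can behave this way too, keeping only strong lanes could cost me working clones, so I need to check first.

I'll grow several independent transfectants and empty-vector clones in the same format. I'll load equal protein, look for the slower tagged band, and normalize both CRY1 bands and their sum to actin. Then I'll measure DBP mRNA as my readout of repression.

Should DBP drop only where protein rises, I can select on abundance. Should the controls scatter as widely as the transfectants, I'll try pools. If it drops reproducibly without extra protein, I'll start by carrying forward even faintly tagged clones and keep those that lower DBP most reliably.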